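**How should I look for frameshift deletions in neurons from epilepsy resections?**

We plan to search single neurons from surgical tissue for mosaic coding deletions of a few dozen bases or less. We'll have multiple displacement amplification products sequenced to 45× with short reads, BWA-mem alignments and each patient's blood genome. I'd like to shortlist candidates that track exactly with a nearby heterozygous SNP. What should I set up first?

First measure how many of the patient's known, phaseable germline deletions survive your filter in a few neurons. Run it with exact tracking, then again allowing a single reference-looking read on the haplotype carrying the deletion. Deletion reads on the other haplotype disqualify a candidate both times.

Exact tracking works for single-base changes, but expect it to miss about three in ten of these inherited deletions. The one-read allowance shrinks that by about half. Mosaic frameshifts might be missed at a different rate, which this check can't tell you.

The allowance also lengthens your list with false calls. Counter them neuron by neuron: drop candidates whose phaseable support is more than 40% inverted or whose internal germline heterozygous SNPs average more than 10% minor-allele reads, and choose a support cutoff with estimated false discoveries below 10%. Follow up by amplicon sequencing, bearing in mind that an early chimera can survive that test.

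Stay with exact tracking if it loses little. If the second run finds substantially more, build your shortlist that way, with those controls.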